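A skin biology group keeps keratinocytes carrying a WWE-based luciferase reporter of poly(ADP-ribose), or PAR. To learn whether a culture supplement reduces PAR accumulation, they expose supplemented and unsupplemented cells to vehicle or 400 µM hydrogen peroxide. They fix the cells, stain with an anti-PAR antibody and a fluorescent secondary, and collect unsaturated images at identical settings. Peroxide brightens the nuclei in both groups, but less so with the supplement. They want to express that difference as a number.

The calculation follows from what generates the signal. For a live WWE split-luciferase reading, light is roughly the amount of PAR-assembled enzyme multiplied by its light output per enzyme. Peroxide above about 50 µM can suppress the reading, possibly by reducing that second factor. Lower doses and a nonbinding WWE mutant are then needed to distinguish less PAR from impaired luminescence.

These images, however, measure bound antibody. Luciferase activity never enters the equation, so 400 µM is acceptable and ordinary intensity analysis applies.

Within the stain's linear range, write nuclear intensity as I = B + kP, where B is background, P is PAR, and k is a constant shared by samples stained together. Subtracting the corresponding vehicle mean removes B, leaving ΔI = kΔP. Dividing the two increases removes k:

R = ΔI(supplemented) / ΔI(unsupplemented).

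Outline the nuclei, average their intensities within each well, and calculate R for each independent experiment. Report 100 × (1 − R), with its uncertainty, as the estimated percentage reduction in induced PAR.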